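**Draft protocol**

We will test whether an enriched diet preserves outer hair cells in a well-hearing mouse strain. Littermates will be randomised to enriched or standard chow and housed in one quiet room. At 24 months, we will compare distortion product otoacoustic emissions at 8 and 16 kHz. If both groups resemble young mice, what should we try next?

**Comments**

Unequal noise exposure is the obvious concern, but the shared room answers it.

Your endpoint is several steps removed from what you hope to preserve. An output that needs little capacity stays high as capacity drains away. Severely weakened bacterial kinases, for instance, still drive a full reporter response.

Surviving hair cells may similarly maintain emissions, though that is unproven. Depleted controls would look healthy, and you could discard a useful diet.

Old mice can keep youthful emissions at these frequencies despite losing half to three quarters of the corresponding cells, apex first. Therefore:

1. Fix the recorded cochleae, plus young ones of the same strain.
2. Label whole mounts with phalloidin and for myosin VI.
3. Count outer hair cells per 100 micrometres from apex to base.
4. Compare diets by percentage of young density at each place.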